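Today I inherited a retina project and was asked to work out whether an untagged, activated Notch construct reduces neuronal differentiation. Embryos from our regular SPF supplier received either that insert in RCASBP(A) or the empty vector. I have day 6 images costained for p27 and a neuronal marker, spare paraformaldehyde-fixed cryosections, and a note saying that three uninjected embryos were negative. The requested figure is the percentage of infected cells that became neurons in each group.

My denominator is infected cells, and p27 cannot define it. SPF embryos often express Gag from endogenous proviruses, even in little columns resembling clones. Counting those cells could dilute a real effect. Flockmates vary, so the three negatives clear nobody else. Neither p19, which is co-expressed, nor genomic PCR, which is positive in nearly all embryos, would resolve this.

1. I will confirm that both vectors are subgroup A. The endogenous loci are E, so envelope detection can distinguish them, although it could not for an E vector.
2. I will incubate spare sections with chicken anti-A serum overnight at 4°C, starting at 1:5000, and detect with fluorescent anti-chicken IgY. My fallback is in situ hybridization against the A-specific regions of gp85.
3. Evidence for this serum is thin, so I will titrate it on known infected and uninjected tissue. A secondary-only slide will reveal embryonic IgY.
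4. I will stain every fifth section of uninjected eyes for Gag. Any positive tissue should be envelope-negative, making it my best specificity control. With prevalence p, screening n embryos misses the problem with probability (1−p)^n, or about 4% for eight at one-third prevalence. Flocks turn over every 30–40 weeks, so later batches need rescreening.
5. If I need to know whether the eggs release particles, I will run RT-PCR on centrifuged, DNase-treated amniotic fluid, with infected and no-reverse-transcriptase controls. A negative will not exclude tissue Gag.
6. I will costain for envelope and the neuronal marker, divide double-positive cells by all envelope-positive cells in each embryo, and compare the groups.
7. I will verify Notch transgene expression separately, since envelope does not prove it.

For future constructs, I will suggest a tag or reporter, provided that the insert stays below about 2.5 kb.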